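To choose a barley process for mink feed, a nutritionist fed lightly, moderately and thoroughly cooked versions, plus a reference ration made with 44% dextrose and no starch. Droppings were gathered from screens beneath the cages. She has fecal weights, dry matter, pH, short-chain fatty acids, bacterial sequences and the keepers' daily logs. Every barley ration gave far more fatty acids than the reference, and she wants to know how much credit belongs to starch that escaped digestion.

The reference ration is 44% dextrose. About that much can give dogs diarrhea, probably by holding water in the intestine. Evidence differs among laboratories and may not transfer to mink, so it needs checking in these animals.

Consider how each comparison is built. If B is a barley result, H the result for a healthy reference, and D the shift caused by illness, then:

Measured contrast = B − (H + D) = (B − H) − D.

Only B − H is wanted. Diarrhea can lower fatty acids, raise pH and rearrange the microbiota, so D adds the same apparent benefit to every barley ration. The procedure follows from this.

1. Look for evidence of D first. Tabulate stool scores, dry matter, intake and weight change by ration. Fecal weight can mislead because liquid runs through screens. High bacterial diversity is no reassurance either, as it can rise during diarrhea.
2. Remove the part due to water by dividing wet acid concentration by the dry matter fraction. The rest of D survives this correction.
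3. Assay resistant starch in each finished feed. Glucose-based assays can count dextrose as starch, and ground samples may not reflect what reaches the colon.
4. Examine every pair of rations. Subtracting one barley result from another cancels both H and D. If the barley rations resemble each other and stand equally far from the reference, suspect the reference.
5. If the reference caused diarrhea, name that as the likely source of the gap and analyze the tolerated rations separately. A fourfold spread at low resistant starch levels may hardly alter total acids or bacteria. That would not prove it ineffective, and cooking varies here too.
6. Next time, try to keep D at zero with a digestible starch reference, piloted to confirm that mink tolerate it.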